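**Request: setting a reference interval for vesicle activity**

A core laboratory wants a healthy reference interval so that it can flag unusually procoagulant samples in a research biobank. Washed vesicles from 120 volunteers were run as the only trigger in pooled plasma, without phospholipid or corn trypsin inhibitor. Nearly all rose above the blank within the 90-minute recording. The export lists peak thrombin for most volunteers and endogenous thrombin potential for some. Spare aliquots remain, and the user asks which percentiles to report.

**Likely cause.** Inspect the curves before calculating percentiles. Missing thrombin potentials suggest that they never returned to baseline, because plasma tissue factor pathway inhibitor (TFPI) damps weak vesicles even without those additives. Unfinished curves repeat poorly, and their peaks are too high for lack of the alpha-2-macroglobulin correction. Keeping them distorts the interval, while discarding them removes its lower end.

**Remedy.** Remeasure every volunteer with TFPI blocked.

1. Prepare twice-spun pooled plasma from low-contact-activation citrate tubes, discarding the first tube, so that blanks stay flat. Support for particular tubes is indirect, so test yours.
2. Incubate it with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C. Begin at 100 µg/mL and titrate until weak samples finish while treated blanks remain flat for 90 minutes.
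3. Rerun in duplicate with treated calibrator plasma, still omitting both additives.
4. Report the 2.5th and 97.5th percentiles of peak thrombin.

**Scope.** The interval applies only to samples measured under the same conditions. A high value is not a validated predictor of thrombosis.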